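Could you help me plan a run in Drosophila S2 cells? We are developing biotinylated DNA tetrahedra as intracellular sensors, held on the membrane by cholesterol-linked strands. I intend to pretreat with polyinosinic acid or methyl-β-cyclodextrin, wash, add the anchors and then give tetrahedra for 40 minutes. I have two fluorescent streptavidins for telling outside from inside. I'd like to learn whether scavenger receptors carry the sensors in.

Plan for fewer tetrahedra on the membrane as well as inside. Inhibitor pretreatment can cut attachment despite an artificial anchor, so a dim interior alone cannot implicate scavenger receptors. That expectation rests on limited mammalian evidence, so test it in your cells with a 4 °C binding assay.

First find doses that leave cells healthy and disturb binding least. Keep buffer and treatment order fixed. Measure anchor loading with a fluorescent complementary strand, especially after cyclodextrin, which may interfere with cholesterol anchoring.

Fix, saturate external biotin with one streptavidin, permeabilise and apply the other. Unpermeabilised controls should show almost no second colour.

The comparison that matters most comes next. For each colour, divide the background-corrected signal per cell by its vehicle value. Matching declines could reflect poor attachment alone, whereas a much steeper internal decline suggests impaired entry. Since halving binding need not halve uptake, also vary anchor dose in vehicle cells and plot inside against outside. Look for treated cells beneath that curve, and repeat with another anchor chemistry and unanchored sensors before naming a receptor.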